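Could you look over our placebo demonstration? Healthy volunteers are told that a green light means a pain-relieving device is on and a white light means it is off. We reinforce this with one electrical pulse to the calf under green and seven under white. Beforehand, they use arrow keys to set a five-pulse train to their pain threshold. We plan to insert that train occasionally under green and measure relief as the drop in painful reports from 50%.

Scoring against 50% could make a working placebo look useless or even harmful. A threshold found with the arrow keys is likely to hurt more once the computer delivers it among painful trials. Even a slightly lower setting with a shorter train can leave a clear majority painful.

1. Deliver identical probes under both lights. Calculate relief within each person as the proportion painful under white minus that under green.
2. Calibrate with a neutral light, setting five pulses to −5 or lower on a −50 to +50 scale where zero marks pain threshold. Use at most three pulses for probes.
3. Pilot the actual unpredictable sequence, seeking about 50% painful averaged over the lights.
4. If you overshoot, try two pulses or −10. These are untested, so repeat the pilot and lengthen the white-light train if it stops hurting.
5. Recalibrate between blocks, but expect the bias to persist. If currents and ratings both increase, suspect overadjustment.

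The supporting evidence is thin and concerns vibration cues, so let your own pilot determine the reduction.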